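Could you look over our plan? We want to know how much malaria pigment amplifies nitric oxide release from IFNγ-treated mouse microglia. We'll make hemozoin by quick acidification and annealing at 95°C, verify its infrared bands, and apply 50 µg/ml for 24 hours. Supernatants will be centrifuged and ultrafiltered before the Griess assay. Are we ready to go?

Most people would worry about dark particles disturbing the absorbance reading, but your ultrafiltration removes them.

My concern is that your dose is a mass of insoluble material whose grain size depends on how you make it. Whenever that is so, two labs can weigh out the same amount and deliver different stimuli, probably because smaller grains offer cells more surface.

Quick acidification and hot annealing favor aggregated nanocrystals, and their infrared bands look perfectly normal. A mouse macrophage line responds to them with about triple the nitric oxide of IFNγ alone, compared with double for parasite-sized synthetic crystals. For microglia this is only a suspicion, but your amplification factor could partly reflect your recipe.

Get the crystal size under control first. Dissolve the hemin with stirring, keep stirring as you drip in propionic acid over 20 minutes to pH 4, then leave it at 70°C for 18 hours. Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy in every batch. Running a quick batch alongside would tell you whether microglia share the bias.

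Don't assume that either preparation overshoots natural pigment, which can stimulate more than acid-precipitated hemozoin does. Obtain some, and test it on the same microglia at the same heme dose.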